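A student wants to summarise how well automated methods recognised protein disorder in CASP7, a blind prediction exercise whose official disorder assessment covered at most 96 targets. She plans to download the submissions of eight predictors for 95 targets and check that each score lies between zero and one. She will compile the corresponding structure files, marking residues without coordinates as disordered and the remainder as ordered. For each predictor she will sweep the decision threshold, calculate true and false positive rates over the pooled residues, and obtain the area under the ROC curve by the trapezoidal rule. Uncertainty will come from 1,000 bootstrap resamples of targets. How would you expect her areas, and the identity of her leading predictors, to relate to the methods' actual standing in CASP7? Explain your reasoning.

The thing to check is whether her calculation differs from the official one in anything that could move the scores. She is using the original blind submissions, so the predictors gain nothing from hindsight. Missing coordinates, pooled residues and ROC area are also essentially the terms on which CASP judged disorder.

One difference is the target set. With 95 targets against at most 96, the overlap should be almost complete. A single target could matter if it held a large share of the disordered residues, since a long missing segment carries considerable weight in a pooled analysis. Typically, though, one target would move an area by roughly a few thousandths, perhaps a hundredth, and would move the predictors in much the same direction. That could swap near ties, but would hardly turn a weak method into a leader.

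Another is the labelling. Her structure files may differ from the assessors' in chain choice, construct boundaries or the treatment of very short gaps and NMR entries. These differences needn't cancel across predictors, because some methods favour termini and short gaps while others favour long regions. However, provided she aligns each structure to the submitted target sequence, disputed residues should be a small minority, and most disordered segments will get the same labels either way.

I would therefore expect her areas to lie close to the official ones, within roughly 0.01 to 0.02, and her leading predictors to be those that ranked highest among these eight in CASP7. They will include the overall leaders if those are among the eight she downloads. Closely matched methods may exchange places, and comparing them within the same bootstrap resamples of targets will show which gaps are meaningful. Her plan should give a faithful summary of their standing.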